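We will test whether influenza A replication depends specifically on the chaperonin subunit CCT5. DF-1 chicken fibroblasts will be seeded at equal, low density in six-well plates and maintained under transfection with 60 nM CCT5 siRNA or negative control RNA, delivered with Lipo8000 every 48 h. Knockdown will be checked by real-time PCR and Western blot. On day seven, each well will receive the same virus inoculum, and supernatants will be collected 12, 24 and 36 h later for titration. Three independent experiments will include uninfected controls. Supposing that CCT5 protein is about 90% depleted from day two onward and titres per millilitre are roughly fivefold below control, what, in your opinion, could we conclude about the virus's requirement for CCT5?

What matters first is how many cells each well holds on day seven. CCT5 is part of the essential chaperonin that folds actin, tubulin and several cell-cycle proteins, so five days at 90% depletion is likely to slow division substantially and may kill some cells.

As a rough estimate, 100,000 control cells doubling daily would reach confluence at 1.5 to 2 million within about four or five days. Depleted cells might reach 300,000 by day two and then stall or double once more, ending at 300,000 to 600,000. That is a deficit of roughly three- to sixfold, about the size of your titre difference. Control cells reaching confluence would narrow the gap only if the depleted cells kept growing enough to catch up. The same inoculum also gives a higher multiplicity in the sparser wells. This could mask the gap early, but once infection has spread, yield is limited by the number of producing cells. Fivefold fewer cells making normal amounts of virus would give exactly your result, and neither a loading-normalised blot nor the control RNA corrects for that.

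Specificity is a second problem. Losing one subunit impairs assembly of the whole CCT ring, and days of disrupted cytoskeletal folding could reduce yield per cell without any particular viral need for CCT5.

You could conclude only that prolonged CCT5 depletion lowers virus output per well. I would expect much of that drop to reflect fewer, less healthy cells. Infect at about 48 to 72 h, when knockdown is already established, count viable cells in parallel wells, match density and multiplicity, and measure single-cycle yield per viable cell. Add an siRNA-resistant CCT5 rescue, knockdown of another CCT subunit and an unrelated virus. A persisting, rescuable defect in healthy cells would support a requirement, and those comparisons would show how specific it is to CCT5 and to influenza.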